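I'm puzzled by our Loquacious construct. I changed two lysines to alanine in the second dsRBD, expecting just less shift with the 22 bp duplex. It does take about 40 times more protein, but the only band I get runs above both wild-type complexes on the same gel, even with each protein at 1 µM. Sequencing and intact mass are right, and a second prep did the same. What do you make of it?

My best guess is that you've largely disabled dsRBD2, and your single band is a multimer. This can happen with TRBP, a human counterpart of Loquacious, possibly because domains left without RNA associate with each other. It doesn't hold for every relative, though, so test your construct. Alternatively, more copies fit independently on each duplex, or the detached domain hangs free and slows the complex. Losing two lysines should make it run faster toward the anode, so charge alone doesn't fit, and the comparison at 1 µM argues against a simple concentration effect.

The substitutions could also loosen the fold and encourage aggregation. Loquacious can dimerize through its third dsRBD, so that could contribute if your construct includes it. Neither sequencing nor denaturing intact mass would reveal this.

I'd run both proteins by SEC-MALS, alone and with duplex, at three or more concentrations spanning the mutant's binding transition, plus duplex alone. A mass that keeps climbing suggests multimerization. A heavier free mutant means self-association, a heavier complex alone means extra copies assembling on RNA, and matching masses point to shape.

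For a quicker gel test, hold the protein at a concentration that shifts well and add unlabeled duplex up to a severalfold molar excess over protein. A faster band suggests extra copies redistributing onto the added RNA, while fading in place fits either a 1:1 complex or a stable oligomer. If the mutant self-associates, check its fold by circular dichroism and try the single substitutions.

Meanwhile, report the 40-fold change as apparent, since multimers can strengthen binding through avidity or weaken it by sequestering protein. To estimate dsRBD2's contribution, compare complexes of matching stoichiometry, and cross-check with isolated domains or a deletion verified to be monomeric.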